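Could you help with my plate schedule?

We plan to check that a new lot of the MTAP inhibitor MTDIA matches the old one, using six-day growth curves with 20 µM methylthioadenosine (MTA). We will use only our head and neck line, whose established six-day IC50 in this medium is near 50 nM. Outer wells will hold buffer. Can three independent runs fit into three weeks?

Edge evaporation is the usual worry, but your outer wells contain no cells.

A short, fixed endpoint can mislead when it falls before a slow response has started. Impaired bacteria-bursting enzymes, for instance, can look dead in a run timed for the normal enzyme. Likewise, prostate lines can seem untouched by MTDIA at six days yet show nanomolar sensitivity at twelve, possibly after temporarily raising MTAP.

That error requires cells that respond later than your endpoint. Your only line is already known to respond by then, under these very conditions, so six days is right. Start one run each week from a fresh passage, put both lots on every plate, normalise to MTA-only wells, and compare the paired IC50s.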